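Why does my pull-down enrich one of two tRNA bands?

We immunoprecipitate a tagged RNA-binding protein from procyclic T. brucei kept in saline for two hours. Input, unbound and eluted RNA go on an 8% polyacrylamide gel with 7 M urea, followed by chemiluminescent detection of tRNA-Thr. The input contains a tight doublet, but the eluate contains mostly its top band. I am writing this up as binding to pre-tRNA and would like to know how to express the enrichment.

**Accepted answer**

Your protein may actually prefer tRNA that has lost its CCA tail. In these cells and on that gel, tailless tRNA-Thr travels more slowly than the mature molecule, although it is three nucleotides shorter. Height alone therefore cannot show that a band is a precursor.

The most useful experiment is to deacylate the eluted RNA and give it CCA-adding enzyme, CTP and ATP. If it is trimmed, making it longer should bring it down to the mature position. Include a mock reaction, since a drop after alkali alone would indicate charged tRNA. Then try leader and trailer probes, which a real precursor should bind.

Back this up by blotting fed, starved and refed inputs, where the top band should come and go with starvation. Sequence input and eluate too, looking for enrichment of missing tails.

When all of that agrees, calculate trimmed / (trimmed + intact) from unsaturated exposures, leaving out half-length fragments. Divide the eluate's fraction by the input's to express enrichment. Don't assume the same order for other bound tRNAs.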